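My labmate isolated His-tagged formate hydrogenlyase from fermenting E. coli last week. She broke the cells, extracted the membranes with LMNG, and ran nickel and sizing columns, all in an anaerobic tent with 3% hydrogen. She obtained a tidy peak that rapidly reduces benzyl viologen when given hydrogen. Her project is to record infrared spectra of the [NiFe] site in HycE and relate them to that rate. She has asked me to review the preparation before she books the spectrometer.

Her preparation suits the job, and she should go ahead. The atmosphere becomes a problem when an experiment needs the loosely attached formate dehydrogenase, FdhF. Purification under hydrogen can leave only traces of that subunit even though the remaining enzyme is highly active, so someone mapping its contacts would purify in air to keep part of it.

Both of her measurements, however, concern the [NiFe] site in HycE. Hydrogen-dependent dye reduction does not require FdhF, and the infrared bands come from the ligands at the hydrogenase active site. Exposure to air would damage the very site she is studying and remove most of its activity.

She should concentrate the protein inside the tent, load a gas-tight infrared cell there, and record a matching buffer background. She should note the gas composition, because it influences the redox states present. Assaying an aliquot before and after the session will show whether the enzyme stayed active. She can then report the spectra and rates as those of the anaerobically purified hydrogenase, with no change to her purification.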